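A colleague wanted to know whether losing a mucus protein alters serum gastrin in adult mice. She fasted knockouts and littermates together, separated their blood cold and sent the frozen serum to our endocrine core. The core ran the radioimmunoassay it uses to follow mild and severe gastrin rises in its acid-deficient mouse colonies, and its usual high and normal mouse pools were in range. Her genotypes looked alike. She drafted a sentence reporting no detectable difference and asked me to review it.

Her reading is sound, and she should keep the sentence.

I would hesitate if the numbers came from a human gastrin ELISA supported only by its standard curve and some citations. Such a kit can miss even established hypergastrinaemia in mice, and recovering a human spike says nothing about recognition of the mouse hormone. A null result would then need sera from mice known to have high gastrin, and a change of assay if those failed to stand out.

Here, however, the core's radioimmunoassay already detects both modest and large rises in mice, and its routine pools show that it worked on the day. Extra control animals or a second assay would add little.

I suggested only that she give the effect size. She should take natural logs of the concentrations, subtract the littermate mean from the knockout mean, and calculate a Welch 95% confidence interval. Exponentiating the difference and both limits gives the fold change and the range of effects compatible with her data. The conclusion applies to the age she sampled.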